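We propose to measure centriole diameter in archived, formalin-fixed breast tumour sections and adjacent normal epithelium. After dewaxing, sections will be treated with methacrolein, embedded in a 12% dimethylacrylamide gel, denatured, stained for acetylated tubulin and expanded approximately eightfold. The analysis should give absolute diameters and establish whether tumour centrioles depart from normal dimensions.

A centriole does not necessarily expand by the same factor as its gel. In some fixed human cells grown in culture, this gel with urea/SDS denaturation yields the widest centrioles after 7–10 minutes of methacrolein. Three hours reduces them by about a third, so prolonging treatment as a precaution produces underestimates. Archival tissue has a different fixation history and may respond differently, which is why calibration will precede the tumour analysis.

1. Anchor one section in 0.1% (v/v) methacrolein at 37 °C for exactly 8 minutes, and remove the reagent before gelation. If a longer treatment is wanted for tissue retention, apply it to the next serial section, keeping everything else the same.

2. Cast the gels and record their dimensions. Denature in 200 mM SDS, 200 mM NaCl and 50 mM Tris (pH 6.8) for 1.5 hours at 85 °C. In cultured cells, this removes the shortfall of about a tenth that remains with brief anchoring and urea/SDS. Its ability to offset lengthy anchoring remains an open question.

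3. Stain and expand, then calculate each gel's factor from its final and initial dimensions.

4. In normal epithelium, measure the distal acetylated-tubulin ring of about 20 end-on centrioles per condition and divide by that factor. Tumour centrioles cannot serve here, because their size is the unknown.

5. Compare the means with 193 nm, the approximate diameter in cultured human cells by fourfold ultrastructure expansion microscopy. Accept the longer treatment only if it agrees. If the 8-minute section also disagrees, investigate denaturation and gel formulation and recalibrate.

We will process the cohort at 8 minutes unless the longer time qualifies, and report absolute tumour diameters for blocks whose normal epithelium meets the reference.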